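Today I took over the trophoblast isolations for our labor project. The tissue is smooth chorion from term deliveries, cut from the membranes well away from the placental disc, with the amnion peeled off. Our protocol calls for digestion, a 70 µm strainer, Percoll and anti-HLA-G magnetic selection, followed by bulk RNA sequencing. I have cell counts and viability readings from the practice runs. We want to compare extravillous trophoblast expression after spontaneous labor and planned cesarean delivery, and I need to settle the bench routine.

Can I lyse the bound fraction directly? I would hesitate with digested first-trimester villi. Their syncytial covering breaks into multinucleated fragments that stain weakly for HLA-G and come through selection with the extravillous cells. Those preparations need a look under the microscope and separation by size before lysis.

My tissue, however, is smooth chorion taken far from the disc. Its villi regressed early in pregnancy, and its trophoblast layer consists of mononucleated cells. There is no villous syncytial covering for the enzymes to break up. Picking cells by hand or adding a fine mesh would cost time and yield for no benefit, so I will use the protocol as written.

1. I will record labor status and the time since delivery, then rinse off blood and scrape away loose decidua, which is a source of maternal cells.
2. I will digest every sample with the same enzyme lot for the same time, because dissociation itself changes expression.
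3. I will strain at 70 µm, run the Percoll gradient and wash the trophoblast band.
4. I will label the cells for HLA-G, load the column, wash it thoroughly and elute into cold buffer.
5. I will record yield and viability and save an aliquot for our usual purity stain.
6. I will spin the rest at 300 × g for 5 minutes at 4°C, wash with 1 mL cold PBS, spin again and lyse the whole pellet.
7. I will include both delivery groups in each extraction and library batch.

Once the reads arrive, I will confirm strong HLA-G expression and look at VIM, CD68 and HBB for stromal cells, macrophages and erythroid cells. Those are the plausible contaminants in membranes. Then I can run the planned comparison, treating each delivery as one replicate.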